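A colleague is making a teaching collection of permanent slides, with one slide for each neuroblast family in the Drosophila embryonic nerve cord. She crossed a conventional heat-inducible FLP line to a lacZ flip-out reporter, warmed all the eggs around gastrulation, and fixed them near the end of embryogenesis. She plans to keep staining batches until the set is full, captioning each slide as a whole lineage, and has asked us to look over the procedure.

The usual approach is to induce once, early, and trust every descendant to inherit the mark, but an early pulse does not ensure an early switch. With Flybow and mFlp5, recombination appears to take place in neuroblasts that have already left the neuroectoderm, often after they have divided once. Late-delaminating families are then scarce, and the eldest cells of others go unmarked. Repeating the same schedule would fill her gaps very slowly.

That timing is inferred from recovered clones, and her enzyme and reporter differ, so she should test whether it applies. She should make one-hour egg collections at 25°C, pulse one group at stages 5–8 (2.5–3.5 hours), and pulse another only at stage 11 (6–7 hours). She should then score each family by group. If families such as NB3-3 and NB5-4 come mainly from the later pulse, she needs both schedules, with early families taken from the first.

The captions also need checking against dye-labeled lineages. An NB1-1 slide lacking aCC and pCC should be marked as partial, with the absent neurons named.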